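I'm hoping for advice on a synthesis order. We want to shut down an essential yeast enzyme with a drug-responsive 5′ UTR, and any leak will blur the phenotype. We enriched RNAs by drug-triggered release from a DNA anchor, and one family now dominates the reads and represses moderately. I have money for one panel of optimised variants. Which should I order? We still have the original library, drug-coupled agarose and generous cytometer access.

Most people would order stem variants of the dominant family. That may help, but it commits your budget to a parent chosen partly for its ability to stick to the anchor. Aptamers that sequester the anchor-binding segment were penalised every round, and one might make a far better starting point.

Hold the order while you take the original library through about ten rounds on your agarose. Preclear against uncoupled agarose, wash with twelve column volumes and recover RNA with around 500 µM free drug. Move rounds six, eight and ten into the reporter and sort for cells that express without drug.

Then measure single clones against a constitutive fluorophore, with and without drug. Expect most to do nothing, and keep going. To have a 95% chance of catching a switch present once in 200 clones, you need about 600.

Confirm outliers by retransformation, titration and specificity tests alongside your current favourite, since there is too little evidence to promise a better parent. Spend the order on varying closing-stem length and stability in whichever wins.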